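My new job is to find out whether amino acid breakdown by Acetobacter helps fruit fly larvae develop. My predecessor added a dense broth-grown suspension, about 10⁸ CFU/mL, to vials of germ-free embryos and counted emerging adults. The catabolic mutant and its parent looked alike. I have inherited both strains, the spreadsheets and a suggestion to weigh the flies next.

Weighing can wait. All those added cells might feed the larvae, hiding what the mutant cannot make from fly food. I will compare washed mutant and parent at the original dose and about 10³ CFU/mL, keeping volume and food equal and raising the low dose if the parent fails. I will also count viable bacteria in food and larvae. Fewer adults only at the low dose, despite normal proliferation and colonisation, would suggest a hidden metabolic contribution, which I would confirm by complementation. I am extrapolating from limited mosquito evidence, so flies need this direct check.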